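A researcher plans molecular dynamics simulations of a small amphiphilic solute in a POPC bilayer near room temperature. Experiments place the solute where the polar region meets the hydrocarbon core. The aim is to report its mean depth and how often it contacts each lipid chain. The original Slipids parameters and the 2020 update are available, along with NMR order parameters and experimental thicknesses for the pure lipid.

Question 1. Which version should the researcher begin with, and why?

Begin with the original, and verify its upper-chain order and ester depths before adding solute. The update is tempting because its headgroup and glycerol order are better. However, it has around four times the sn-1 order error and brings the two esters to the same depth, shifting the very landmarks used to locate this solute. Area per lipid and overall order error hardly respond, so they cannot settle the choice.

Question 2. How should the two versions be tested?

Run a pure bilayer with each, keeping all settings the same. With Verlet lists, particle-mesh Ewald and dispersion corrections, make both cutoffs 1.4 nm.

Evaluate S = ⟨3cos²θ − 1⟩/2 hydrogen by hydrogen, θ being the angle of the C–H bond to the bilayer normal. Form three mean absolute errors against NMR, one for the headgroup plus glycerol and one for each chain. At C2 and C3, flag hydrogens on the same carbon that differ by more than 0.02. Such splitting in sn-1 is an artifact of the update.

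Next comes the central test. From each ester's density profile, take its mean distance from the bilayer center and calculate Δ = |z(sn-2)| − |z(sn-1)|. It should exceed zero by more than its block-averaged uncertainty. Overlap suggests faulty backbone conformations, however good the glycerol order looks. See whether the sn-1 terminal methyl is also the deeper one.

Finally, check head-to-head and Luzzati thicknesses against experiments interpolated to the simulation temperature. The Luzzati boundaries lie where water density drops to half of bulk.

Question 3. What can the researcher then claim?

The researcher can justify whichever version better represents the segments the solute touches, while stating its weaknesses. The original leaves glycerol contacts uncertain, and both are imperfect at the start of sn-2. Support is limited to POPC at one temperature, and the ester offset is a structural expectation. Because effects on solutes are unverified, chain-specific conclusions need repeating under both versions.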